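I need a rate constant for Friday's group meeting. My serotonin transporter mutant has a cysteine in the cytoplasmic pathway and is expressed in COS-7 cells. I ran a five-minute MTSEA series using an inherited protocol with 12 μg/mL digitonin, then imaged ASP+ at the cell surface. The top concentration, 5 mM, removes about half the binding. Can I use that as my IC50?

Not yet, because that number may describe how poorly MTSEA enters your cells. Despite its reputation for crossing membranes, it can leave internal cysteines unmodified at 5 mM. Rerun your series across digitonin concentrations from zero past 25 μg/mL, referencing each curve to its own detergent-only wells. Pick the lowest concentration at which inhibition is maximal and those wells still show fluoxetine-sensitive ASP+ binding at the membrane. Take the IC50 from that curve, in molar units, and use k = ln(2)/(300 s × IC50). Your present curve could badly underestimate the rate.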